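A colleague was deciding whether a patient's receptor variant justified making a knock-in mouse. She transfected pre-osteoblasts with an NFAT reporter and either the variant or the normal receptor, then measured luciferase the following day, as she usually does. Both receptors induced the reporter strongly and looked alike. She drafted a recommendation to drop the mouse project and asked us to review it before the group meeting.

The recommendation should wait, because this assay may have been unable to show a gain of function. After a day of overexpression, the normal receptor can catch up with a variant three times as active, simply because the response has stopped rising.

The most useful repeat is an early one. She should use 100 ng of receptor plasmid and 100 ng of reporter per well in 24-well plates, and harvest about 9 hours after adding the mix. The need for trafficking and downstream signaling is not sufficient reason to wait overnight. That timing has limited support, so she should include a later harvest to confirm that the signals are still climbing, and shift later if they barely exceed background.

At each time, she should divide both signals by the neutral-plasmid control and take the ratio of variant to normal induction. Parallel wells should be blotted for equal receptor abundance.

An early gap at equal abundance would strengthen the case for the mouse. Agreement while both responses are rising would be a sounder reason to reconsider it.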